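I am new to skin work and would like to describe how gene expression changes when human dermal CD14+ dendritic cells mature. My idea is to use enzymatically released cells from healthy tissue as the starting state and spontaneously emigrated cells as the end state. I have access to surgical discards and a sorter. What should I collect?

Collect CD14+CD1c+ cells from both preparations, after excluding autofluorescent macrophages, and keep those with faint CD1c. This dendritic population accounts for nearly all CD14+ emigrants. Enzymes also free a CD14+CD1c− macrophage population that ordinarily remains in the dermis. Taking everything CD14+ would compare two cell types at the start with one at the end, and you would mistake their differences for maturation.

Experience elsewhere is mixed, so confirm on an early specimen that the CD1c− population is recoverable from the tissue after culture and sparse among the cells that left.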